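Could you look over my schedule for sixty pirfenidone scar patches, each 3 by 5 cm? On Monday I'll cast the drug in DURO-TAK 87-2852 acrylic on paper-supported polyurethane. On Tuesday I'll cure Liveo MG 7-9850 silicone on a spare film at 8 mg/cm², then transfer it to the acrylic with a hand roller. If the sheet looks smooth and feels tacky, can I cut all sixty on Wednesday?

Passing the sheet on looks and tack would approve patches that lose their silicone on removal. When MG 7-9850 is cured apart and rolled onto this pirfenidone acrylic, the bond is too weak to survive peeling. You need to cure it on the drug layer, and you need about twice your planned amount.

On Monday, dry the cast acrylic for 1 hour at 80 °C in a solvent-safe oven, aiming for less than 1% residual solvent.

On Tuesday, combine the silicone parts 1:1 and degas. Within 30 minutes, knife-coat the liquid onto the cool acrylic at 15–20 mg/cm². Set that loading by weighing coated and bare discs and dividing the difference by disc area. Cure for 20 minutes at 80 °C. Under these conditions, anything at or below 10 mg/cm² still comes away, which rules out your 8. Save the roller for adding a low-density polyethylene release liner.

On Wednesday, stick some offcuts to a glove and pull them off. When the glove stays clean, cut your sixty.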